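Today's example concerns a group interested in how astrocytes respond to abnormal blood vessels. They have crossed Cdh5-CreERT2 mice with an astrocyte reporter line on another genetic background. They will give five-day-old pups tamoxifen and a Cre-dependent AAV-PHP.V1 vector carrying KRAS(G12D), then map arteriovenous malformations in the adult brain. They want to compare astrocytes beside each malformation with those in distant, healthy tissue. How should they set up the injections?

Begin by asking how many lesions they want. Healthy tissue must remain between them, so the answer is about two.

You may be tempted to take a gene-delivery dose and cut it generously, perhaps to 1×10⁹ genome copies. But delivery doses are meant to reach as many cells as possible, and a malformation needs only a rare initiating event. In Cdh5-CreERT2 pups injected on day five, that modest-looking amount seeds nearly 60 lesions and costs lives before the experiment is over.

So work backwards. Multiply the desired count by 1.6×10⁷ genome copies. Two lesions call for about 3×10⁷ per pup, some thirty times less, and such mice can grow to adulthood. Deliver it retro-orbitally, with 100 µg of subcutaneous tamoxifen in the same session.

Now, that conversion has thin support, and a new background may change it. Our group must therefore recalibrate, trying 1×10⁷, 3×10⁷ and 1×10⁸ in their own cross. They should count lesions throughout each brain and keep the dose that gives separate lesions in living adults.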